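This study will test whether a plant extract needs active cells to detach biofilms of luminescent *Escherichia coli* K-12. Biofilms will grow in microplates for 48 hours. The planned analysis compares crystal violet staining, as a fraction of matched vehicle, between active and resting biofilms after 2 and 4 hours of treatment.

The default choice, 0.02–0.2% sodium azide, may leave cells active. Day-old *Salmonella* Typhimurium biofilms need about 6% for 2 hours to silence luminescence, a metabolic proxy, and our strain's requirement is undetermined. We will therefore titrate 0.5–10%, reading every 15 minutes, and maintain the lowest silencing dose during treatment, keeping this highly toxic reagent from acids and drains. Controls will be azide removal, equimolar NaCl and viable counts. We will adopt that dose if it reversibly blocks a disperser known to need active cells, but substitute a low-salt arrest if NaCl behaves similarly.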